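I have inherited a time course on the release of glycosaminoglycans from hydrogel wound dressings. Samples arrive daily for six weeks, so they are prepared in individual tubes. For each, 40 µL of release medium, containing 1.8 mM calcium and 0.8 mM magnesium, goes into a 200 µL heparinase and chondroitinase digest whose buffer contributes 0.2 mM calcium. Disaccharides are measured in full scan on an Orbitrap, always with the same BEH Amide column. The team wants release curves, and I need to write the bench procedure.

An Orbitrap cannot distinguish isomers by exact mass, so I need this column to hold up for six weeks. Just heating and filtering would leave free calcium in every vial. BEH Amide has been described as losing separation quickly with even around 0.1 mM in the digest unless EDTA is included. The resulting overlap could look like extra release.

Total calcium is 0.2 + 1.8 × 40 / 200 = 0.56 mM, and magnesium adds 0.16 mM, so 2.5 mM EDTA gives a clear excess.

1. I will choose 30 kDa regenerated cellulose filters, since polyethersulfone and polypropylene plates can give off PEG-like polymers across m/z 400–1,800. My individual spin units need checking too, so I will run water and acetonitrile through one and look for a 44 Da ladder.
2. I will inject processed, pooled medium until the column's separation settles.
3. I will digest samples, calibrators and blanks alike, with internal standard present and no EDTA yet, because the enzymes use calcium.
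4. When digestion ends, I will add 100 mM EDTA at 200 × 2.5 / (100 − 2.5) = 5.1 µL per tube. This is the step that protects the column.
5. I will cap the tubes and hold them at 95 °C for 10 minutes.
6. I will centrifuge at about 3,400 × g for 5 minutes, then filter the supernatant at the same settings.
7. I will combine equal volumes of filtrate and acetonitrile in glass inserts, leaving 1.25 mM EDTA.

The basis is thin: it is a single laboratory's observation, calcium is only the suspected cause, and the dose was never optimized. I will validate our medium and log a pool's retention, peak width and isomer resolution daily. To check ion suppression, I will compare signals with and without EDTA on a spare column. If the loss is large, I will divert EDTA's elution window to waste or lower the dose while preserving an excess.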